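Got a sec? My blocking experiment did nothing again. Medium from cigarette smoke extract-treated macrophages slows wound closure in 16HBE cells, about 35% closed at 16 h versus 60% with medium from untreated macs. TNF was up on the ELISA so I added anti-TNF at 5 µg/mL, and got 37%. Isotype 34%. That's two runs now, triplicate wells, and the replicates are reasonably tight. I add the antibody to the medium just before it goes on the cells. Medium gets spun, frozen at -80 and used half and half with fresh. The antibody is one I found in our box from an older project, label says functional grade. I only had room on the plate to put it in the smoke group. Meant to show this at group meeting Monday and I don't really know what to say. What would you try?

I'd first test for leftover smoke extract. It slows epithelial closure by itself, so unless you washed it off the macrophages before collecting, it's my best bet. One plate can separate the main possibilities:

1. For carryover, incubate extract without macrophages, then spin, freeze and dilute it as usual. If that slows closure, treat the macrophages, wash, and collect into fresh medium.
2. TNF may be raised without being responsible. Spike recombinant TNF into control medium at your measured level, allowing for the 1:1 dilution. If closure holds up, TNF alone isn't enough, and I'd move to a cytokine panel.
3. The old antibody may be inactive or against the wrong species. Check the clone, then preincubate it with the medium for an hour at 37°C. Your 5 µg/mL is usually plenty. Confirm that it blocks TNF-induced IL-8 release from 16HBE cells, and if it fails, use fresh antibody or etanercept.

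Include antibody and isotype in the control medium too, even if that takes a second plate. If the cells need some TNF to close, blocking it all could hide a rescue, so try lower doses in twofold steps if the antibody slows that control and the isotype doesn't.

For Monday, you could say: "Medium from smoke-treated macrophages cuts closure from 60% to 35%. Anti-TNF didn't rescue it in two runs, but the antibody isn't validated yet, so I'm testing that and smoke carryover next." That's a perfectly good update.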